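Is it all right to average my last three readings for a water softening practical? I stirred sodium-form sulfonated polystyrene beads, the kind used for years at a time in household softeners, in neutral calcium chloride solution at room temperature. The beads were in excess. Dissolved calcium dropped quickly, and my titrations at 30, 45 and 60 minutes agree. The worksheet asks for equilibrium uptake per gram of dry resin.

Your readings level off because calcium replaces sodium on the beads until the exchange reaches equilibrium. Early values can mislead when a sorbent transforms in the liquid and releases captured metal, as ZIF-8 may with copper. Labs differ on that, so check with an overnight run if you ever use it. Softener resin stays intact under your conditions, so yes, average the three concentrations to get Cₑ. Then use q = (C₀ − Cₑ)V/m, with starting concentration C₀, solution volume V and dry resin mass m, and report your conditions alongside it.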